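Does a marker that works in blood also work in liver? CD14 is used to exclude monocytes in flow cytometry, but some liver CD8 T cells carry it too, probably acquired from myeloid cells, and are wrongly discarded. A marker's exclusivity depends on what else the sample contains.

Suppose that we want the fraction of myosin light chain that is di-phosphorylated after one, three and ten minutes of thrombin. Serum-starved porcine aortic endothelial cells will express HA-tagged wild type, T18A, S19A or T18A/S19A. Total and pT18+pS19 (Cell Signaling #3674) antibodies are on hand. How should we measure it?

Mutation, like a change of tissue, introduces candidates that a marker may never have been tested against. The antibody stands where CD14 did, and S19A phosphorylated only at T18 is the misfiled T cell, giving apparent di-phosphorylation where there is none.

Although #3674 can look strictly di-phospho-specific in native lysates and immunofluorescence, on blots it detects both wild type and S19A, leaving only T18A and T18A/S19A blank. Use mobility as an independent identifier. Run 10% gels with 30 μM Phos-tag and 60 μM MnCl2 to resolve zero, one and two phosphates, and check that the S19A signal from #3674 occupies the middle position. Then, on the total-protein antibody's blot, divide the top band's density by the sum of all three.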